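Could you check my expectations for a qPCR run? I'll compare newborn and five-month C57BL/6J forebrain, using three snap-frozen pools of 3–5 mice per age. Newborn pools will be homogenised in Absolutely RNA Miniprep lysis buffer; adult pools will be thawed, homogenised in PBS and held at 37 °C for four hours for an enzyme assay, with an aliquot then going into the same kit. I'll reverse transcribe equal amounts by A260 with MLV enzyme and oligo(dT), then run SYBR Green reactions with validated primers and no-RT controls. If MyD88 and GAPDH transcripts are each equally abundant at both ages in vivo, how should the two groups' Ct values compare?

Let's line up what differs between the groups besides age. Newborn tissue goes straight into a denaturing lysis buffer that inactivates RNases. Adult tissue is thawed, broken open in PBS and held at 37 °C for four hours with its RNases active. Losses during quick dissection and freezing should be small and shared, but this incubation affects only the adults. Losing half the usable template costs one cycle, and four hours in a warm homogenate could easily destroy much more.

Does equal input rescue us? A260 counts fragments as well as intact RNA, so we match mass without matching usable template. Oligo(dT) makes matters worse, because any break between the poly(A) tail and the amplicon prevents that sequence from being copied. Validated primers and clean no-RT controls won't reveal the loss.

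Can we then cancel it with GAPDH? That works only if both templates are lost equally. Their susceptibility and their amplicons' distances from the tail will generally differ, so we could create an apparent developmental change. The more distant amplicon will tend to suffer more, and scarce MyD88 may drop below reliable detection.

We should expect higher Ct values for both genes in the adults, plausibly by several cycles or more, despite equal abundance in vivo. The MyD88-minus-GAPDH difference won't be trustworthy either. Let's put a portion of each frozen adult pool directly into lysis buffer before any PBS step, exactly as for the newborns, and confirm comparable RNA integrity. Then we can expect similar Ct values at both ages.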